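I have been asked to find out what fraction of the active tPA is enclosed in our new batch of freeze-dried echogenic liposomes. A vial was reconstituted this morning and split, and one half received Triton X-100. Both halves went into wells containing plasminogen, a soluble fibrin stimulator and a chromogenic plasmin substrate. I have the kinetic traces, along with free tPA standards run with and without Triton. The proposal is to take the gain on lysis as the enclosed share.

Does the intact reading really represent only outside enzyme? It can fail to when tPA is measured directly with a small peptide, which may reach enclosed enzyme in reconstituted liposomes. Lysis then adds little, and I would need to measure the activity that survives excess PAI-1. Labs see this to different degrees, so I would test our own batch if we adopted such a substrate.

These wells, however, report plasminogen activation. Plasminogen is a protein of about 90 kDa, and enclosed tPA is shielded from it. The small peptide present is there to detect plasmin formed outside. The proposed comparison is therefore sound, and I have no reason to add an inhibitor.

I will convert each trace to tPA activity using the standards with matching detergent, since Triton can alter the response, and keep only dilutions within the standard range. Then I will calculate 100 × (lysed − intact)/lysed and report it as the enclosed percentage of active tPA. The remainder covers both free enzyme and accessible enzyme on the surface.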